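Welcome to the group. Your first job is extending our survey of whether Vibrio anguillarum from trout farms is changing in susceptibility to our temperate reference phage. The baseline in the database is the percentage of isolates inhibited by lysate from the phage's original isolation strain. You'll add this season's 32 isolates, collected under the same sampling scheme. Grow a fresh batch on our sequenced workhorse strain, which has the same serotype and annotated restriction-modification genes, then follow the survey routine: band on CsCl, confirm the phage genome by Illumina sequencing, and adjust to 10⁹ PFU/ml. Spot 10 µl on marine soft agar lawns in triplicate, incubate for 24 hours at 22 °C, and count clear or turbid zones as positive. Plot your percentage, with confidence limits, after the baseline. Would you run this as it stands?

A 10 µl spot delivers 10⁷ PFU, enough to inhibit a lawn without productive infection. That would matter for a claim about phage replication, but the survey records inhibition, and the baseline was scored the same way. Turbid zones are reasonable positives for a temperate phage. Sampling is unchanged, and although 32 isolates give wide confidence limits, the plot will show that honestly.

The lysate, however, comes from a different host than the baseline lysate did, so a change of season coincides with a change of reagent. Host methylation could alter which isolates restrict the phage. Matching restriction-modification genes make that less likely, although annotation does not establish identical activity. The shared serotype suggests the phage will grow on the workhorse, but says nothing about what else that strain releases.

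Resident prophages are common in V. anguillarum, and either host could shed its own phages into a lysate. CsCl banding should remove most soluble inhibitors, but phages of similar density can travel with the reference phage. Confirming the expected genome by sequencing does not exclude a minority population, and titration on the producing strain would usually miss it because a lysogen is immune to its own phage. At an illustrative 0.1% contamination, each spot would carry 10⁴ extra infectious particles, ample to produce a zone on an isolate resistant to the reference phage. Triplicates would simply repeat that result.

Mapping reads to the workhorse genome could reveal such a passenger in the new batch. It could not show whether the original host contributed one to the baseline, whose absence now might look like rising resistance. Neither contamination is established, but keeping the original host avoids both problems at almost no cost.

The protocol should therefore not run as it stands, a judgement that is fairly secure even though the workhorse might prove harmless. Grow the fresh batch on the original isolation strain, then follow the survey routine unchanged. Include a few archived baseline positives and negatives, if available, to confirm that the batch reproduces their scores before adding the new point.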